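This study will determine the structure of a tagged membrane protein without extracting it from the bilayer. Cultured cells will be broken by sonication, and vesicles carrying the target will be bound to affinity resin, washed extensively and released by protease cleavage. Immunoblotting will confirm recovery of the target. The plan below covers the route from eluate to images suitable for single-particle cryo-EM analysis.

Nothing after cleavage separates the vesicles from protease, residual proteins or small fragments. Such material probably explains why extensively washed preparations can still image poorly. We will therefore pass the concentrated eluate through a Superose 6 Increase 10/300 size-exclusion column, pool the void peak, concentrate it to about 30 µl and vitrify it at once. The vesicles emerge together while smaller species are delayed, which can greatly improve contrast and distribution. Because support for this step is qualitative, we will compare micrographs and class averages with those of unfractionated eluate, matching vesicle concentration and ice thickness.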